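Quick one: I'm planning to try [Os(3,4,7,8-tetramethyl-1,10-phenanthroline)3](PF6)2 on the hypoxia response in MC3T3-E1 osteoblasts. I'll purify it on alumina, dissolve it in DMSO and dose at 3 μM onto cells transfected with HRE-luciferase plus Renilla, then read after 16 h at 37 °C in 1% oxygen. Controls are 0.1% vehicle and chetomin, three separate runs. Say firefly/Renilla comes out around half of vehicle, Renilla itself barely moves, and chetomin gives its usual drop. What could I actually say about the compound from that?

The complex first sits on alumina, then in DMSO, then in warm medium for 16 hours. Ligand exchange along the way could mean that the cells receive a different species. However, low-spin osmium(II) held by three chelating phenanthrolines is exceptionally inert, with no labile ligand for DMSO or water to displace. These conditions are far too mild for appreciable breakdown, so the cells should meet the intact dication.

As the medium loses oxygen over the first few hours, the cells stabilise HIF and begin making firefly luciferase while taking up the compound. General poisoning could lower that output, but enough cell loss or translational arrest to halve it should also pull Renilla down. At harvest, air destroys HIF-α within minutes, whereas luciferase persists for hours, so prompt lysis preserves the record of hypoxia.

A lipophilic cation may also reach mitochondria and slow respiration. At 1% oxygen, lower consumption could leave enough extra oxygen in the cells to promote HIF degradation. That is a credible route to the decrease, which limits claims about mechanism without undoing the observation. Chetomin shows that the assay responds, but does not imply a shared target.

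The supportable statement is that the complex at 3 μM reduces HRE-driven reporter activity by about 50% in MC3T3-E1 cells after 16 hours at 1% oxygen, without evident general suppression of expression. This is consistent with a dampened HIF response. It does not establish an IC50 or direct binding to HIF or p300. A dose series, a constitutive firefly control, endogenous target transcripts and a HIF-1α blot would take the claim further.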